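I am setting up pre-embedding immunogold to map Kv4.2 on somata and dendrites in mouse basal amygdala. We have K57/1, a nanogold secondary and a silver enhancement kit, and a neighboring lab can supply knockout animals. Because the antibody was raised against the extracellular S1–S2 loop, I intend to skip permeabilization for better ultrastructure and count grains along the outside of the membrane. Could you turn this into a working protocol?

Plan for grains on the cytoplasmic side, and include permeabilization. Despite its immunogen, K57/1 labels the inner side of extrasynaptic membranes in aldehyde-fixed rodent amygdala. Your version could restrict access to the binding site and then exclude whatever specific label remained.

1. Fix wild-type and knockout mice with 4% formaldehyde, 0.05% glutaraldehyde and picric acid. Cryoprotect pilot sections in sucrose and freeze-thaw them before labeling.

2. Incubate neighboring sections with K57/1 or an antibody against the intracellular C-terminus of Kv4.2. Keep processing and enhancement identical between genotypes.

3. Select membranes cut cleanly in cross section, and record grains on both sides. This matters most, because an outside-only count cannot reveal its own mistake. Compare the antibodies for predominant side and for distribution over somata, dendrites and spines.

4. Confirm the side by a technique with different weaknesses. Peroxidase product spreads, but it should lie within dendrites. SDS-digested replicas avoid penetration limits; inspect both faces and expect gold on the protoplasmic one. Grain size and oblique cuts cannot account for agreement across these techniques.

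5. Examine the same cell population in the knockout, ideally identified by an independent marker. Accept the inner labeling if it disappears there and matches the C-terminal pattern in wild types.

6. Only then fix your counting rule around the observed side, and use that side to plan any double labeling. If you later pair antibodies that label opposite replica faces, you will need matched complementary replicas.

The pilot is worth the time because the evidence for this reversal is qualitative and confined to one antibody. Its cause is unknown, and a clean knockout shows dependence on Kv4.2 without identifying the epitope bound. In your figure, mark the predicted epitope outside and the observed label inside as separate items, leaving the channel's accepted topology as it is.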